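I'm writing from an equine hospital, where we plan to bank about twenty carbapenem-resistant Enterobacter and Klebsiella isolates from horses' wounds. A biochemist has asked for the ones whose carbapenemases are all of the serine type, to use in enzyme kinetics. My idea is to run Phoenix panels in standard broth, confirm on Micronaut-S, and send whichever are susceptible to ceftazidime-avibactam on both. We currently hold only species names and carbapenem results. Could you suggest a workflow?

What catches my eye is that both of your tests use broth with only about 0.02 mM zinc. Metallo-β-lactamases (MBLs) need zinc, and although avibactam doesn't inhibit them, some Enterobacterales with working MBLs read susceptible on Phoenix. Micronaut-S also passes some producers of the MBL VIM. Depending on the collection, anywhere from none to roughly a quarter of gene carriers test susceptible, and I can't predict the share in your horses.

Start with PCR for NDM, VIM and IMP on every candidate, adding serine carbapenemase targets such as KPC and OXA-48-like. If you lack PCR, try a lateral flow assay first. Withhold MBL-positive isolates, label their susceptible results unreliable and inform any veterinarian treating those horses.

Then examine activity. Make two tryptic soy broth suspensions per isolate, one containing 5 mM EDTA. Incubate a 10 µg meropenem disk in each for four hours, transfer the disks to a lawn of E. coli ATCC 25922, and incubate for 18 hours. A small or missing zone from the plain tube shows a carbapenemase. In that case, a zone at least 5 mm wider from the EDTA tube points to a working MBL.

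Keep withholding carriers that show no MBL activity, because a serine enzyme can destroy the meropenem and conceal an MBL beside it. Sequence them for broken genes, such as truncated NDM, and verify apparent defects independently.

If you're curious whether zinc explains a working producer's susceptibility, compare plain broth against several zinc sulfate additions between 0.0682 and 0.1706 mM, with replicates, control strains and growth controls. On your two systems, most such Enterobacterales turn resistant, though staying susceptible doesn't exclude an MBL. Keep these unvalidated readings out of routine reports.

Send the biochemist only isolates with a serine carbapenemase gene, carbapenemase activity and no sign of an MBL in either direct test.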